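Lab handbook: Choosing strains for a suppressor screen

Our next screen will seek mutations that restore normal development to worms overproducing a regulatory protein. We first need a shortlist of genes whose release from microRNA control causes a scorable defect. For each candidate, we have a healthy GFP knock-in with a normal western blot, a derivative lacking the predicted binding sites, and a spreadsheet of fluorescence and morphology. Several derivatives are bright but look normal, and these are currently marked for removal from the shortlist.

Keep those candidates until their deletions have been scored without GFP. A slightly weakened fusion can support development at normal abundance yet fail to cause defects in excess, so the spreadsheet may reject usable genes. How often this happens is unknown.

1. Rebuild each deletion by injecting untagged worms, and retain both parents as controls. This step matters most. Crossing cannot practically separate an edit from the neighboring tag.

2. Remove sites precisely, singly and together, in both backgrounds. Sites may be redundant, and removing an entire 3′ UTR can also discard elements that promote expression.

3. Quantify expression in tagged worms as (mutant fluorescence − background) / (parent fluorescence − background), matching stage and cell type. Confirm similar mRNA changes in both backgrounds by RT-qPCR, so that the lines can fairly be compared.

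4. Grade defects in all lines, and rank candidates by the untagged scores. Similar derepression with milder defects in tagged worms points to interference by GFP.

5. Measure a direct target of each protein in both parents. This tests activity, which a western blot of the protein itself cannot do.

6. Try 15°C, 20°C and 25°C before setting screen conditions, because a defect may be much clearer at one temperature.

7. Combine apparently harmless deletions with loss of a parallel repressor, and compare with that repressor mutant alone. A second pathway can conceal a site's role. Since the combination may be lethal, maintain it with a rescuing array and score offspring that lose the array.

8. Screen in a tagged strain only if a moderate allele behaves alike in both backgrounds. Severe genotypes can push even a weakened protein past the threshold, so their agreement does not validate the tag. A smaller or relocated tag needs the same test.

Otherwise, screen in the untagged mutant and keep the GFP line for asking whether suppressors change expression.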